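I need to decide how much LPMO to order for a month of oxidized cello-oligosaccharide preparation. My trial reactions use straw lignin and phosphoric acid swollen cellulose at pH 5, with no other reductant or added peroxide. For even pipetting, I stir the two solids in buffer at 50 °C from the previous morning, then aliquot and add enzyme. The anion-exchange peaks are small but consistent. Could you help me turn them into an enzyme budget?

Remeasure the yield before ordering, because your premixed slurry may make the enzyme look less productive than it is. Lignin seems to deliver electrons through small dissolved phenolics, yet a day of warm stirring with cellulose can leave you with less product. Aliquots from one slurry would all share that loss, so their agreement cannot reveal it.

First, get your consistency by weighing 10 mg portions of dry lignin. When you are ready to start, add 20 mg of cellulose, buffer and 0.5 mg of LPMO to each, making 1 mL. Work promptly, discard nothing, and shake for 24 hours at 50 °C.

Second, run replicates of your old routine alongside, with blanks lacking enzyme or donor. This matters because the effect is thinly documented and not every lab sees it. Keep the slurry only if its corrected oxidized peak area roughly matches or exceeds the fresh value.

Finally, calibrate the peaks with suitable standards. Using the routine you adopt, divide the product mass you need by the product obtained per milligram of enzyme, then allow for recovery losses.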